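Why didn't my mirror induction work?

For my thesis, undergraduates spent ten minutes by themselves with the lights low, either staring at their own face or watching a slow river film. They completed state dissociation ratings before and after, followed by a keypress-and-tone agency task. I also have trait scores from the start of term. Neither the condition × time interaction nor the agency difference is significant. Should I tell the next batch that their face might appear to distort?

Dissociation ratings tend to climb during a nature film when people watch it passively, alone, in low light. Absorption increases across the trait range, and depersonalization/derealization (DPDR) increases in average and high scorers. Your mirror may have worked while the film moved the controls in the same direction.

Look at that first. From a repeated-measures model of condition × time × trait, extract each group's DPDR change at low, average, and high trait values. If the river group went up, your null result can't establish that dissociation has no effect on agency.

For the next batch, randomize people to the mirror or to an on-screen factual article, perhaps about Dutch painting. Match the room, light, and ten minutes, and say, "Please read this article until I ask you to stop." Keep the river only if you can afford three groups. Score absorption apart from DPDR, since readers get absorbed too. Reading hasn't been tested much, so run the same check on that group.

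Skip the distortion warning, which brings no reliable benefit.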